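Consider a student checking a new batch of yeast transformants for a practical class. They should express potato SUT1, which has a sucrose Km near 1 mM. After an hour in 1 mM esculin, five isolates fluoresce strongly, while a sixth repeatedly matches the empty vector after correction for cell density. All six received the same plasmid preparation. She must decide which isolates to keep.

Background readings at 1 mM esculin can mislead when a transporter has low affinity, as SUT4 types do. Such proteins may need 8 mM, although that remedy has a mixed record across laboratories and should be checked against a matched empty vector. Here the protein is high-affinity SUT1, and the five bright isolates show that the concentration suits it. The ordinary interpretation therefore holds, and the sixth isolate lacks useful uptake activity. The student should discard it, keep the others and run the class at 1 mM.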